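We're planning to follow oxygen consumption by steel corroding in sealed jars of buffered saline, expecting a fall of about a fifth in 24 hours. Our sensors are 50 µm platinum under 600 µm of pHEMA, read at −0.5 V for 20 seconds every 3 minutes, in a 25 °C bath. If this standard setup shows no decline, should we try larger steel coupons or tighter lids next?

Before changing the jars, consider that you are watching for a slow change with a tool that you stimulate 480 times. Whatever fails to reset after one stimulus is carried into the next reading, and the sum can outweigh the effect being sought.

With your electrodes, that sum happens to be a gain. Current magnitude grows by around 65% a day with a pulse every 2 minutes, but only around 3% with one an hour. Products of oxygen reduction may be changing the gel, though nobody has established that. Your schedule might add nearly half, enough to conceal the expected fall and suggest that the steel consumes nothing.

I would try fewer pulses first, ideally from the outset. A gap long enough to replenish oxygen can still be far too short for stability. Using 0.1% per pulse as a starting estimate, keeping drift near 3% allows about 30 pulses, so read hourly with fresh sensors. Run at least three more on that schedule in steel-free, air-saturated saline for the whole day. Finally, read every sensor in air-saturated saline before and after the run, and lengthen the interval further if the gain is more than you can accept.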